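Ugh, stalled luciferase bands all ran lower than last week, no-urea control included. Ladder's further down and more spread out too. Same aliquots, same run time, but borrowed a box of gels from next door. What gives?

The borrowed gels are almost certainly a lower acrylamide percentage, or a different gradient, from your usual ones. A more open gel lets everything run further in the same time and spreads out the larger markers. Since the ladder moved too, the shift comes from the electrophoresis and gives you no reason to suspect your complexes.

Compare the two box labels for both percentage and chemistry. The next possibility is a different gel type or a mismatch with your running buffer, as Bis-Tris, Tris-acetate and Tris-glycine gels all give different patterns. If the labels match, check the buffer bottle and power supply: MES in place of MOPS carries proteins further on a Bis-Tris gel, and a higher voltage simply gives you a longer run. If the dye front ended up in its usual place, that points to the gel or buffer, whereas a front that ran off early suggests a faster run.

Meanwhile, read your bands against the ladder on each gel. If the stalled luciferase sits between the same markers as last week, all is well, allowing for small shifts because prestained markers and peptidyl-tRNA both behave a little differently between gel systems. If it has dropped by roughly 20 kDa relative to the ladder, it has probably lost its tRNA, which is a real risk if the borrowed gels are alkaline Tris-glycine. An RNase A treated aliquot run beside an untreated one will settle that, as intact peptidyl-tRNA shifts down on treatment.

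If the bands are resolved and the tRNA is still attached, you can quantify this gel against its own no-urea control. For the next run, go back to your usual gels, or use the borrowed ones with their recommended buffer and stop by dye front position. Keep each urea series on a single gel type.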